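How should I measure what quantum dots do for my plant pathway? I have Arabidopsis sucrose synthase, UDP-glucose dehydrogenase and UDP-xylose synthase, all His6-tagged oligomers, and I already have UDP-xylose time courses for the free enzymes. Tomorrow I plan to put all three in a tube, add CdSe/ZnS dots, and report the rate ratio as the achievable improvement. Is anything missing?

That ratio could understate what the dots can do. Your oligomers bind tightly and stitch dots together, so simultaneous loading probably scrambles who sits beside whom. Pipette sucrose synthase onto the dots, wait ten minutes, add the dehydrogenase, wait ten more, then add UDP-xylose synthase. First-to-last loading usually gives more flux than your plan, and last-to-first gives less. Also try preceding each enzyme with a new third of the dots, which can add more speed. Published outcomes are mixed, so include your premix at equal concentrations and compare replicates before reporting.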